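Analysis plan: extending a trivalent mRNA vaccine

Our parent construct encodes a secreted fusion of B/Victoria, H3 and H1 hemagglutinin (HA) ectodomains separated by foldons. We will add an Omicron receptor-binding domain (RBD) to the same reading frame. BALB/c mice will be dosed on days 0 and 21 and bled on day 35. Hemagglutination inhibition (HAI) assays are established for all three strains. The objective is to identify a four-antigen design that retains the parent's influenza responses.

Each HAI titer arises from antibodies against one part of a shared protein chain, so it reflects that antigen's position as well as its identity. A domain upstream of B HA can depress the B response, and sometimes the neighboring response, despite flanking foldons and long linkers. Testing only an RBD-first design could therefore wrongly suggest that four antigens are too many.

1. The primary candidate will be signal peptide, B, H3, H1, RBD. This keeps B at the front and the influenza A HAs downstream, where they remain immunogenic. Any second B HA will lead another chain, paired with an A HA.

2. We will retain whole ectodomains and join antigens with foldons flanked by glycine-rich linkers. The linker after each foldon will be 37 residues, although its advantage over short linkers is uncertain. Linker length and membrane anchoring are secondary to order.

3. We will confirm full-length secretion by immunoblotting culture medium before dosing. This establishes production but cannot establish potency.

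4. Candidate and parent groups will be immunized concurrently. We will measure RBD-binding IgG and each animal's HAI against every strain, since losses can extend beyond the altered junction.

5. For each strain, d will be the candidate's mean log2 titer minus the parent's. We will report the geometric mean titer ratio, 2^d, with a 95% confidence interval of 2^L to 2^U, where L and U are the confidence limits of d. An interval spanning both one and an important loss will be considered inconclusive.

6. If fusion costs potency, we will co-formulate the parent with a separate RBD mRNA, starting at equal masses, and repeat the comparison.

The default order rests on limited mouse evidence with one B strain, so we assume no particular fold change or human benefit. Any unfamiliar antigen added later will be tested at both termini if resources permit.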